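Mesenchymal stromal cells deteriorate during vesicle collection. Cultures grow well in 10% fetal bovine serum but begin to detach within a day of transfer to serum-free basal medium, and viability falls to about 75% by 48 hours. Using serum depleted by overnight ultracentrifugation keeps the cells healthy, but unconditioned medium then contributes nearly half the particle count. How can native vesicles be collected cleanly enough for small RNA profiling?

The best option is to collect in a chemically defined, serum-free medium formulated for MSCs, over a shorter period. Basal medium abruptly removes growth and attachment factors, and at 75% viability, RNA from dying cells can overwhelm the vesicle signal. Depleted serum is a poor substitute because it retains bovine RNA, including miRNAs identical to their human counterparts.

Expand the cells as usual, seed onto fibronectin or another defined coating, and grow to about 70% confluence. Rinse twice gently with warm basal medium, add the defined medium, and discard it after four to six hours to reduce serum carryover. Then collect for 24 hours, aiming for at least 90 to 95% viability with floating cells included. A second 24-hour harvest can be pooled if the cells stay healthy. If they still detach, step the serum down over two passages.

Screen the medium first, since some commercial formulations and platelet lysates are rich in particles. A small plate comparison of two or three media, measuring viability and particles against each unconditioned blank, will settle the choice. A leaner alternative is basal medium with insulin, transferrin, selenium, 5 to 10 ng/mL FGF2 and about 0.1% recombinant albumin. Keep the formulation and passage range constant, as both influence vesicle content.

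Clear the harvest at 300 × g for 10 minutes and 2,000 × g for 20 minutes before any freezing. Concentrate on a 100 kDa filter and purify by size exclusion, starting with roughly 50 to 100 mL per replicate. To profile enclosed RNA, treat with proteinase K, inhibit it, and then add RNase A, using a detergent-treated aliquot to confirm digestion.

If serum proves indispensable, use 1 to 2% serum depleted by ultrafiltration, which usually leaves fewer particles. In either case, carry an equal volume of unconditioned medium through isolation and sequencing. Abundant miR-122 or miR-451a is a useful warning of serum carryover.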